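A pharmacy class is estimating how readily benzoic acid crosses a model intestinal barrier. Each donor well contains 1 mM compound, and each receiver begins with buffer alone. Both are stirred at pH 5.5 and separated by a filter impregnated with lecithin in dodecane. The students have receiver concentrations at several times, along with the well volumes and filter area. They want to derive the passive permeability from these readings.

Begin by listing the routes that can contribute to the flux. Across living intestine, a carrier may add Vmax·C/(Km + C) to diffusion at donor concentration C. That term levels off at saturation but can remain the larger one, so the gradient has to be reversed and the two fluxes compared before transport is called passive. This barrier is lipid and solvent on a filter. It contains no transport proteins, so Vmax is zero and the ordinary one-direction derivation applies.

First, the compound dissolves in the lipid, diffuses across and leaves at the other face. Because the pH is equal on both sides, the same fraction is uncharged in each well. Fick's law gives J = P·(Cd − Cr), where Cd and Cr are the donor and receiver concentrations.

Second, whatever crosses area A accumulates in receiver volume Vr, so:

Vr·dCr/dt = A·P·(Cd − Cr).

Third, choose readings taken after any initial lag, while Cd remains close to its starting value C0 and Cr is below about a tenth of it. The driving difference is then approximately C0, and rearranging gives:

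P ≈ Vr·(dCr/dt)/(A·C0).

Fourth, correct for any liquid withdrawn, fit a line to those readings, and insert its slope. With volume in cm³, area in cm², time in seconds and both concentrations in the same units, P comes out in cm/s.

Finally, assay the donor at the end and check that the two wells account for nearly all the starting material. Substantial retention in the filter would lower the true donor concentration and require a correction.

The students can report this value as the effective passive permeability of their membrane at pH 5.5 under the stirring used. They do not need to swap donor and receiver.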